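Quantitative PCR across a gene's last exons is meant to measure its long transcript. For triadin in mouse heart, however, an internal promoter makes a second RNA containing those exons, and both are counted. A control tissue with that promoter silent reveals nothing wrong. Any identifier can be exclusive where it was checked and shared where it is used.

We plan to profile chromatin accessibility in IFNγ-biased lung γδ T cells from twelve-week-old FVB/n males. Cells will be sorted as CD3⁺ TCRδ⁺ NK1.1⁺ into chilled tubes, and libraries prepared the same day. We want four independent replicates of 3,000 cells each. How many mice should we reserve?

The calculation assumes that one identifier captures only the intended population. Like the shared exons, NK1.1 has another source to consider. Although it favours CD27⁺, IFNγ-biased cells in C57BL/6J, the association reverses in FVB/n, for reasons unknown, toward CD27⁻, IL-17-biased cells, particularly lung Vγ6⁺ cells. All four libraries would probably describe mostly the wrong subset. Budget for a CD27 sort instead.

1. Run a pilot, gating live, single CD45⁺ CD3⁺ TCRδ⁺ cells. Collect CD27⁺ cells regardless of NK1.1, using a fluorescence-minus-one boundary.
2. Check enrichment by staining spare cells for IFNγ and IL-17A after three hours with PMA, ionomycin and brefeldin A.
3. Expect roughly 5,000 sorted γδ T cells per lung, and multiply by your measured CD27⁺ fraction, which will be a minority.
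4. Divide 3,000 by that yield and round up. If the fraction were one fifth, you would need three mice per pool, so reserve twelve plus a margin for losses.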